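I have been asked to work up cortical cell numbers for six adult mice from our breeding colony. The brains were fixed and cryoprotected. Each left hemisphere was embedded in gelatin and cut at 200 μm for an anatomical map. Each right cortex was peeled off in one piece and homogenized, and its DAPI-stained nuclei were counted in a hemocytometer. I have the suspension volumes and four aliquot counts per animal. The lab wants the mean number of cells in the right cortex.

The counted cortices went into the homogenizer in one piece. Had they been sectioned and divided into small regions first, their summed counts could have run about 25-30% low with no visible loss, and I would have calibrated against an intact opposite hemisphere. Here the sections served only for the map, so none of the counted tissue went through that handling, and a correction would inflate my answer. I will multiply each mouse's mean concentration of nuclei by its suspension volume, then report the mean and spread of the six totals.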